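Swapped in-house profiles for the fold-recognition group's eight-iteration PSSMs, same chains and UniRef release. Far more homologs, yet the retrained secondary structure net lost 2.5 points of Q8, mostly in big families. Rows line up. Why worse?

The likeliest cause is profile drift. Over eight iterations, PSI-BLAST can admit remote or unrelated sequences that then recruit their own relatives. Even true distant homologs align poorly and differ in loops and helix ends, blurring the detail Q8 depends on. Big families offer the most opportunity for both, which fits your pattern.

Other search settings could contribute, so compare the two commands. A looser inclusion threshold or disabled composition-based statistics would let in more false hits. Also check that their scores use the same scale as yours, since larger values could saturate your input scaling, though that should hurt small families too.

To confirm, rerun about twenty of the worst-hit chains and a few unaffected ones with their settings, saving the PSSM and hits after each round. Drift shows up as unrelated domains entering, close homologs slipping down the ranking and conserved motifs fading. If the profiles already differ from yours at the same iteration, look to the settings.

I'd go back to your in-house profiles, or rebuild with two iterations and an inclusion E-value of 0.001, using one recipe for training and prediction. Save both rounds by adding `-save_each_pssm -save_pssm_after_last_round`, and stack their log-odds as 40 features per residue to preserve the signal from close relatives. Blurring can start by round three, though this varies between setups, so check the stack against your in-house profiles on validation chains. If the deeper search helped small families, keep iterating only for chains with few homologs. For more sensitivity overall, try HHblits profiles alongside your own.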